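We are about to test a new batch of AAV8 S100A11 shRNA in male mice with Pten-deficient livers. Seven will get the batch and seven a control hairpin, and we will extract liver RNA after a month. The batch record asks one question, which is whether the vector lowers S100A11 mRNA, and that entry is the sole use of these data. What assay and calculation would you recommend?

The natural first choice is RT-qPCR, and it is right for this job.

More is needed when someone wants to call this knockdown specific or credit a liver phenotype to S100A11. By a month, the treatment partly depletes S100A10 protein in these mice without changing its mRNA. Such claims require liver blots and, if the loss persists, a test of S100A10 knockdown in the same model, since its reported effects vary by lab. Your record asks only about the target transcript, which qPCR measures correctly at any level of S100A10.

Sample the same lobe from each mouse, treat the RNA with DNase, and reverse-transcribe equal amounts. Use S100A11-specific primers with near-complete efficiency and two stable reference genes, and include no-template and no-reverse-transcriptase controls.

For each animal, subtract the mean reference Ct from the S100A11 Ct to get ΔCt. Subtract the control group's mean ΔCt from the treated group's to get ΔΔCt. The fraction remaining is 2^(−ΔΔCt). Compare the ΔCt values with each mouse as one replicate, and if expression is clearly reduced, record that the batch lowers S100A11 mRNA.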